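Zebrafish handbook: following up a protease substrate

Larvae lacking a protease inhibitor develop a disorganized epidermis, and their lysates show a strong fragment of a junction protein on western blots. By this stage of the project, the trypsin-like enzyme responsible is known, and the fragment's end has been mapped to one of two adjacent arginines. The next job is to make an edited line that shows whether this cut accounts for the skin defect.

1. Substitute glutamine for the arginine immediately before the cut (P1), and keep its neighbor. Removing both may add little protection and can produce a null-like fish.

2. Reject variants that fail in cells, but treat passes as provisional. Normal abundance, location and dimerization can conceal severe loss of function.

3. Blot inhibitor-deficient knock-in larvae, because culture can hide residual cutting. Only substantial remaining cleavage justifies another substitution.

4. Raise otherwise normal homozygotes alongside wild types, substrate nulls and protease nulls, and compare survival, skin sections and dye entry. This step decides whether the line is usable. Matching the substrate null disqualifies it, whereas matching the protease null suggests that healthy skin needs some cleavage.

5. Assess rescue before the line develops its own defects, which would mask a benefit.

6. If rescue fails, check substrate abundance and delete the protease too. Recovery without a further fall in cleavage implicates another action of the enzyme.

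Support for this design comes from one mouse protein, so never skip step 4 in fish.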